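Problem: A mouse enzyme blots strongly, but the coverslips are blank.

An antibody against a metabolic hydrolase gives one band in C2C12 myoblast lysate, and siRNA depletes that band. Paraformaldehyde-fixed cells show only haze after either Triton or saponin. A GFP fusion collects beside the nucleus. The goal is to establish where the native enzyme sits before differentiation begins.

A blot presents unfolded protein, whereas fixed cells may conceal the same epitope. Another gentle detergent is unlikely to expose it, so try denaturation in place of permeabilization.

Quench fixed coverslips for 10 minutes in 50 mM ammonium chloride and rinse. Cover them with retrieval buffer (5% SDS, 10 mM Tris base, 1 mM EDTA, pH 9.0) for 30 minutes, then give them 5 minutes at 95°C, still immersed. After cooling, remove the SDS with at least three PBS washes. Block overnight in 0.5% BSA, and apply each antibody for 30 minutes, washing after each.

Do not judge success by resemblance to the fusion. With human APT1, retrieval reveals a largely mitochondrial protein, although fluorescent fusions appear at the Golgi and plasma membrane.

Findings are inconsistent across labs, and a mouse hydrolase may need different conditions. Process control and siRNA cells with both retrieval and Triton, accepting only signal lost on knockdown. Inspect cell retention and organelle markers, and confirm the location by fractionation. Weak cytosolic staining may simply reflect extraction.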